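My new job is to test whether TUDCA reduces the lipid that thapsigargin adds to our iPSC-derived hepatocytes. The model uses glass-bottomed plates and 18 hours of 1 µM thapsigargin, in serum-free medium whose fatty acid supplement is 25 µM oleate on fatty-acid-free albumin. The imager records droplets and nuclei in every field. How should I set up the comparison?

Cell loss could pass for reduced fat, but the nuclear counts will expose it and let me report lipid per cell. Less obviously, two inputs feed one readout, and I'm counteracting only one. If the other is strong enough, it keeps the readout high and conceals the benefit. Palmitate at 200 µM can hide TUDCA's effect altogether, for reasons only partly understood, which is why rich cocktails call for a palmitate series.

That requires a heavy fatty acid load, though, and this medium has no added palmitate at all. Its modest oleate gives the stressed cells something to store. I have no overload to titrate away.

So the ordinary design at a single load will do. I'll run oleate with and without thapsigargin, each with and without 500 µM TUDCA beforehand, plus the usual carrier control, in triplicate, and repeat it on independent cultures.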